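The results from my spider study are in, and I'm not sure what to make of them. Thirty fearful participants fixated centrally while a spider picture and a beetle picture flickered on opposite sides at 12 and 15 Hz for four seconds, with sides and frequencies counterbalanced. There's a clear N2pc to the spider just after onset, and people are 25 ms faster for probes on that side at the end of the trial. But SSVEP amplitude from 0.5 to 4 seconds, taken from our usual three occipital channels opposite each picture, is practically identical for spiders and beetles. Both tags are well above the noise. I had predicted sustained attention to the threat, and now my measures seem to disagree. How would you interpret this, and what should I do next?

Your measures needn't disagree. The N2pc shows early capture and the probe suggests a bias at the end, but neither shows that attention stayed on the spider in between. My best bet is that it came and went, or that capture was followed by avoidance and a return as the probe became due. A 3.5-second average could hide either.

Check the channels before settling on that, though. Attention effects can lie away from where the tag is largest, even on the same side as the picture, so your three contralateral channels could miss one. Map spider minus beetle across the scalp, mirrored by side and normalised within each frequency. Since the location is uncertain, run a cluster-based permutation test over all electrodes, covering lateral sites such as PO7/PO8 and P7/P8 in both hemispheres.

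Then plot that difference over time from onset, at your usual channels and the lateral ones on each side. A sliding window of 667 ms separates 12 from 15 Hz, though it blurs brief capture. A sign reversal would support capture then avoidance, while a steady spider advantage in either hemisphere would support your original prediction. It should peak narrowly at the tag, so inspect neighbouring bins in the full 3.5-second spectrum: alpha is stronger on the attended side and could mimic enhancement at 12 Hz. Check horizontal EOG too, since gaze shifts alter tag amplitude.

If the maps and time courses stay flat with tight confidence intervals, report early capture with little sustained visual enhancement. The probe advantage could then reflect last-moment orienting or response readiness.

Treat these reanalyses as exploratory. In a preregistered follow-up, I'd probe unpredictably at about 0.3, 1, 2 and 4 seconds, with eye tracking and a non-fearful group.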